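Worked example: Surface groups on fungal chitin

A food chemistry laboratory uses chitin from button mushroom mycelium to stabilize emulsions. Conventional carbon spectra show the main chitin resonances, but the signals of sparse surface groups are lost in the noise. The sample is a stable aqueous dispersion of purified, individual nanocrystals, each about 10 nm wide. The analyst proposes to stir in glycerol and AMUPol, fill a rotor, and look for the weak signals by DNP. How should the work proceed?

The choice of preparation depends on whether the radical can reach the material of interest. In whole mycelium, chitin lies within a dense wall, and stirring may produce no enhancement. Such samples call for 10–15 minutes of grinding in the radical solution. Here the wall has already been dismantled, and the crystals are individually dispersed. Their surfaces touch the solvent, and proton spin diffusion readily carries polarization across the few nanometers to their centers. Stirring is therefore appropriate, and the analyst's proposal can be followed.

First, add d8-glycerol and D2O to the dispersion so that the final liquid contains 60 parts d8-glycerol, 30 parts D2O and 10 parts H2O by volume. Count the water already present. If this would dilute the chitin too much, exchange part of that water for D2O beforehand, without drying the crystals.

Second, add AMUPol to a concentration of 10 mM and stir until the mixture is uniform.

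Third, pipette the mixture into a 3.2 mm sapphire rotor, seal it, and spin it at approximately 100 K.

Fourth, acquire a carbon cross-polarization spectrum under microwave irradiation, and repeat it with the source off and all other settings unchanged. The enhancement is the first intensity divided by the second. Evaluate it at the chitin anomeric resonance near 104 ppm, which lies clear of the glycerol lines.

Fifth, measure that resonance at several recycle delays, extract its buildup time, and set the working delay to about 1.3 times the result.

Finally, use a short acquisition to estimate how much averaging the surface signals require. The enhancement depends on the sample and the instrument, so the schedule should rest on the value actually measured. An absence of enhancement in both chitin and solvent calls for the routine checks of radical quality and microwave output.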